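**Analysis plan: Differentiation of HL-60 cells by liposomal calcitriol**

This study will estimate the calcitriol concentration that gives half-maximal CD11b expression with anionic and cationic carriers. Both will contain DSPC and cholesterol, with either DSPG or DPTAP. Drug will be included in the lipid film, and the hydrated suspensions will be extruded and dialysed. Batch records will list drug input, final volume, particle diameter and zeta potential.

Plotting CD11b against concentrations calculated from drug input is the natural first choice, but would inflate both estimates about fiftyfold. With either charge, these DSPC carriers retain only around 2% of their calcitriol. We will therefore substitute unsaturated DOPC, which retains around 60%. Diameter and zeta potential barely reflect this difference and will not count as evidence of loading. Because these percentages are not widely verified, we will assay every dialysed batch by reversed-phase chromatography. Curves will be fitted against measured stock concentration divided by dilution factor.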